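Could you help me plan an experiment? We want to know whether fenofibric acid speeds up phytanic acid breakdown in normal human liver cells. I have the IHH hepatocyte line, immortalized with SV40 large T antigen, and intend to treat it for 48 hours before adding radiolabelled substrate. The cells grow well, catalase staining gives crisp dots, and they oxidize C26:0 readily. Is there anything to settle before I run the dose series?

A flat dose response would be read as an inactive drug, when these cells can barely run the pathway. IHH lacks PEX7, the receptor for peroxisomal targeting signal 2 (PTS2), so phytanoyl-CoA hydroxylase is not imported. Your checks miss this because catalase uses the PTS1 route and C26:0 β-oxidation is preserved.

The change that matters most is to run the dose series in HepG2 cells. Control skin fibroblasts also work if liver origin is dispensable.

The evidence comes from one IHH stock, so assume yours is affected until it tests otherwise. To find out, examine it beside HepG2 and, ideally, known PEX7-deficient cells.

1. Stain for catalase and peroxisomal thiolase. Catalase dots with diffuse thiolase indicate selective PTS2 failure. If both are diffuse, suspect a general import defect.
2. Immunoblot thiolase and alkyl-DHAP synthase. Both are cleaved inside peroxisomes, so seeing only the larger precursors indicates failed import.
3. Measure α-oxidation and β-oxidation with labelled substrates, in pmol per hour per mg protein, against your controls. Low α-oxidation alone could also mean an isolated hydroxylase defect, which spares thiolase import and plasmalogens.
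4. Measure plasmalogens as C16:0 or C18:0 dimethylacetal divided by the corresponding fatty acid methyl ester. Include control fibroblasts as the normal reference, since HepG2 can be very low.
5. Co-transfect PTS2-GFP with either PEX7 or its co-receptor PEX5L, and look for puncta after three days. Expect rescue only with PEX7.
6. Immunoblot PEX7 and amplify every exon. Expect no detectable protein and no exon 1 product, which suggests a deletion.

If you later want PEX7-complemented IHH cells as a normal control, first confirm that their metabolism recovers, because rescue is established only for import.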